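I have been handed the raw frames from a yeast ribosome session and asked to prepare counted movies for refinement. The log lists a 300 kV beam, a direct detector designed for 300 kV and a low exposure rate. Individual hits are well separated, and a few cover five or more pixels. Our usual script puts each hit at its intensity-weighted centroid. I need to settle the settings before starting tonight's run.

Each hit is charge left by an electron crossing the sensor. At 120 kV, this kind of camera records many broad hits whose faint tails, probably backscatter, mislead centroids. There I would share each large hit's count evenly among its pixels.

But this session ran at the camera's design voltage. Broad hits are uncommon, so special handling would buy little, and spreading every hit would blur good positions. I will gain-correct, threshold, group connected pixels and use sub-pixel centroids as usual, then pass the movies to motion correction.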